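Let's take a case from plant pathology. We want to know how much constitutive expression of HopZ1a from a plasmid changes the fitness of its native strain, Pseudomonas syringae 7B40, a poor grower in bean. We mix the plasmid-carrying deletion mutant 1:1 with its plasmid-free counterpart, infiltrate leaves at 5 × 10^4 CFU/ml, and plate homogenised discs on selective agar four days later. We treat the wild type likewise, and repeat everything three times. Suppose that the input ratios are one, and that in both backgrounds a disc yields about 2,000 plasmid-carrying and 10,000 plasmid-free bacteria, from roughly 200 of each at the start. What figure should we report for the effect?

Starting from 200 cells each, the carriers grew tenfold and their competitors fiftyfold, giving an index of 0.2. If that turned out to be misleading, where would I look?

I might suspect that 7B40 already grows so poorly that further restriction is hidden. But a fiftyfold increase leaves room to detect it: complete arrest would give 0.02, and killing would give less. The carriers sit tenfold above that level and are readily countable, so there is no floor here.

The step my input counts cannot see is what the plasmid does in the leaf. Cells that lose it would be scored as competitors. To produce this result from equal growth, though, about two thirds of the carriers' descendants would have to lose it within five generations, roughly 20% per generation. That would be an unusually unstable vector.

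The backbone could also impose a cost, shared by both backgrounds. Yet the carriers managed about 3.3 doublings against 5.6, a deficit of around 40%. An ordinary burden of roughly 5 to 10% would give an index of only 0.7 to 0.8. It could contribute, and an empty vector would measure its share, but it is unlikely to explain fivefold.

I would report a competitive index of about 0.2 in both backgrounds, meaning fivefold less multiplication over four days, or about 0.7 log units, for the HopZ1a-expressing strain relative to its plasmid-free counterpart. That figure describes the expression construct as a whole, without establishing that plant immunity is the mechanism.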